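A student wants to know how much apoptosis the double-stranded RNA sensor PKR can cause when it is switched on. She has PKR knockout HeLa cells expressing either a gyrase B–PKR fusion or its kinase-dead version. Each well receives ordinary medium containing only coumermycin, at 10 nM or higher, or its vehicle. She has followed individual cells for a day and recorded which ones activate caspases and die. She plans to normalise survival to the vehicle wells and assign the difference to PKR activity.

Begin with what a cell must escape to be counted alive. Let b be its chance of surviving ordinary culture, and let k be the chance that activated PKR kills a cell that would otherwise have lived. Then S(vehicle) = b and S(drug) = b × (1 − k), which gives

k = 1 − S(drug)/S(vehicle).

Assigning k to PKR alone requires that the treatment supply no second stimulus. Injected long dsRNA can break that condition, because it also engages endosomal signalling through TRIF. That signal becomes lethal once PKR halts translation and the caspase 8 inhibitor cFLIP decays. The ratio would then include cooperation between two pathways.

Here the wells received only a small molecule that dimerises the fusion protein. No RNA was delivered for an endosomal receptor to detect, so the equation needs no extra term and the student's plan is right.

She should calculate k at each dose and time, confirm that it stays near zero with the kinase-dead fusion, and see whether it levels off as the dose rises. She can report that plateau as the killing caused by PKR activation.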